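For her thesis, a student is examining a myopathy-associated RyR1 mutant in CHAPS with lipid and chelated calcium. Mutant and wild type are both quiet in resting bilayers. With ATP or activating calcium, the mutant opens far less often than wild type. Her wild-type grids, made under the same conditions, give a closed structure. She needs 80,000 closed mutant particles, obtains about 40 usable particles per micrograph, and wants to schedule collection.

**Question 1. Which state should she expect?**

She should expect closed channels. CHAPS with lipid can overturn a prediction from resting recordings when a mutation makes the receptor easier to open. Her mutant is harder to open than wild type under stimulation, and even wild type stays closed in this preparation. The ordinary prediction therefore holds.

**Question 2. How much should she collect?**

She should divide the particle target by the product of the usable yield and the closed fraction. With that fraction near one, she needs 80,000/(40 × 1), or about 2,000 micrographs, plus her normal margin. Routine classification of the early images will confirm the yield. She has no need to enrich the closed state with a modulator.

**Question 3. How should she analyze the result?**

She should process both datasets alike, verify closure from the inner helices and gate radius, and overlay the two closed structures. Well-resolved differences are then candidates for effects of the mutation, which she can test against its reduced activity in further experiments.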